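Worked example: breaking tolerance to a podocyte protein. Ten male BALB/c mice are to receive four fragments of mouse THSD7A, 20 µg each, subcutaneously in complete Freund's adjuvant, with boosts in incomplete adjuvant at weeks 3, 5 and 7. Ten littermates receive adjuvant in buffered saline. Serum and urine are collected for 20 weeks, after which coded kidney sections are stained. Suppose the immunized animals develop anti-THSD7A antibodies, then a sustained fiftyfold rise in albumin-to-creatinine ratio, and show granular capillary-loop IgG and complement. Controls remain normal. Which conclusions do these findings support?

Antibodies against mouse THSD7A indicate that tolerance to a self protein has been broken, provided that they recognize THSD7A itself and not just a purification tag. Their appearance before the albuminuria fits a causal sequence. THSD7A is exposed on podocyte foot processes, where IgG crossing the basement membrane can bind it and form granular deposits along the capillary loops.

One alternative is that repeated protein injections in strong adjuvant produce circulating immune complexes that lodge in glomeruli regardless of antibody specificity. The normal controls exclude adjuvant alone, but they received no protein and so do not test this directly. To explain the findings, however, such complexes would have to sustain a fiftyfold rise in albuminuria. Chronic serum sickness generally requires much larger, frequent, systemic antigen doses, and in mice often gives prominent mesangial deposits. Four subcutaneous depots of about 80 µg each, ending at week 7, should release little antigen into the circulation. Binding to the accessible podocyte antigen is much more likely. Eluting THSD7A-reactive IgG from glomeruli and locating the deposits beneath the foot processes would strengthen that reading.

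A separate risk is overinterpreting the complement stain. Deposited IgG can activate complement while injuring podocytes by another route, such as disturbed adhesion. Showing that complement is required would take depletion or deficiency, just as showing that antibody alone is sufficient would take IgG transfer.

The findings therefore support the conclusion that immunization with THSD7A fragments breaks tolerance in male BALB/c mice and causes an autoimmune, albuminuric glomerular disease with the staining pattern of membranous nephropathy, most plausibly through antibodies binding podocyte THSD7A in situ. They leave open which fragment is responsible and which effector mechanism damages the filter.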